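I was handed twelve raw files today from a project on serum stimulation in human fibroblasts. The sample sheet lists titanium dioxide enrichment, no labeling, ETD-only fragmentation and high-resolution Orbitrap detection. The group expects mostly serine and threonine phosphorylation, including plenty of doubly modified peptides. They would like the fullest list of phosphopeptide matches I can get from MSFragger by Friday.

Most people would start with phosphate as a variable modification. Do I have any reason to depart from that? I would if these were HCD runs near NCE 35, where so much phosphate detaches that labile offsets alone match more spectra. The sheet says ETD, though, so the fragments should keep their phosphates, just as the standard search assumes.

I'll go ahead with variable 79.96633 on S, T and Y, up to three per peptide, using c and z ions. Then I'll filter to 1% FDR and localize as usual.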